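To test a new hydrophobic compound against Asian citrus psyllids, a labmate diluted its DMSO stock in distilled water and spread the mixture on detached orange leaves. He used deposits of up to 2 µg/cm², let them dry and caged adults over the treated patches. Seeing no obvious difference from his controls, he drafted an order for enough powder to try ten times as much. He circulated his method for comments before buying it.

Hold the order and repeat the present doses with a trace of nonionic surfactant. A hydrophobic compound deposited from water and DMSO can appear ineffective at many times the amount that works when properly delivered. Poor spreading and uptake on waxy surfaces are the likely reasons, although that explanation is unconfirmed. More powder may simply buy another false negative.

Prepare water containing 0.01% (v/v) Tween-80 and use it for every treatment and its control, keeping DMSO at about 0.1% throughout. Extend the series downward, because the active range may be far lower than expected. Alongside it, set up the same doses without Tween-80 and give them a separate control.

Dry the leaves and cage the adults as before. Count intoxicated and dead insects separately each day for three days, since residues can take two days to kill. Accept the run if vehicle mortality remains under 10%.

Not every compound is known to benefit. Activity confined to the Tween-80 leaves would identify formulation as the obstacle, while failure in both sets would justify another adjuvant or the larger order.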